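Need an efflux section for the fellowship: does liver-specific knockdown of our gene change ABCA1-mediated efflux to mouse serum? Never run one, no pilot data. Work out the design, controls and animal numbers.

I'd measure efflux from J774 macrophages to apoB-depleted serum, defining the ABCA1 component as the cAMP-induced increment. With mouse serum, plan for only about one percentage point, a tenth of the total, because most efflux takes other routes. This tests whether knockdown changes serum acceptor capacity. If you mean hepatic ABCA1 activity, measure efflux from primary hepatocytes to apoA-I instead.

Compare AAV8 knockdown with dose-matched non-targeting vector in randomised littermates, collecting serum at four weeks after a four-hour fast. Confirm knockdown, measure ALT, HDL cholesterol and apoA-I, and store single-use aliquots at −80°C.

Label cells for 24 hours with tritiated cholesterol (1 µCi/mL) plus an ACAT inhibitor, then incubate overnight with or without 0.3 mM CPT-cAMP. Mix 100 µL serum with 40 µL of 20% PEG 6000, leave 20 minutes, spin and keep the supernatant. Apply it at 2.8% for four hours in at least triplicate per condition, blinded, expressing efflux as medium counts over total counts. Every plate needs both groups, no-acceptor blanks, apoA-I (10 µg/mL) to confirm induction and pooled reference serum. Confirm specificity with ABCA1 siRNA.

Seventeen mice per group gives 80% power to detect one standard deviation at two-sided 5% significance. If the increment's standard deviation between mice is 0.5 points, including assay error, that means detecting a halving. Provisionally request 20 per group to cover losses, balanced by sex, and analyse by mouse, keeping negative increments and adjusting for sex and plate.

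The increment's size is uncertain, so include a six-mouse pilot to establish it, its variance and serum dose before fixing well and animal numbers. Name total efflux as a secondary endpoint and ABCA1-inducible BHK cells as your fallback.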